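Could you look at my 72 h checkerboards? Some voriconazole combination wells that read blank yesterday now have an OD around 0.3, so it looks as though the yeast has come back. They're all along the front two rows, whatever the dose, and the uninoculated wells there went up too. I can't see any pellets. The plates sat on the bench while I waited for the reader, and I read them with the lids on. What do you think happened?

My best bet is condensation on the lids, formed as the warm plates cooled on the bench. Droplets scatter light and can easily add 0.3 OD. A rise that follows position, includes uninoculated wells and leaves no pellets is very unlikely to be regrowth.

Look for fog over those rows, then wipe the plate bottoms and reread with a dry lid, or without one if your containment rules allow.

- If the OD falls to baseline, it was optical. Use the new readings and note the time.
- If it stays high, check for low volumes, bubbles or crystals, since edge wells dry out over 72 h. Pop any bubbles, but repeat plates that have lost much volume, as the drug concentrations will have changed.
- If the liquid is cloudy, examine a few affected wells, including blanks, under the microscope and spot 10 µl onto agar. Growth from the blanks means contamination and a repeat.

If the plates have gone, exclude those rows at 72 h and use yesterday's readings. Fog is too uneven to correct by subtracting a blank.

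Next time, keep the plates in a humidified box in the incubator until the reader is free, prewarm the reader, and take spare sterile lids.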